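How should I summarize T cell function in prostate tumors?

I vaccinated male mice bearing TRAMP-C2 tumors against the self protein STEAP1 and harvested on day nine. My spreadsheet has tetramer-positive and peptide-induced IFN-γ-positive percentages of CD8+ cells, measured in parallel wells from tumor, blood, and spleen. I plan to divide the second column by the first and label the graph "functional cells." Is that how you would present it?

I would plot the columns side by side, after subtracting background. In this setting, tetramer can overlook more tumor T cells than IFN-γ staining does, because saturating peptide still activates weak, low-avidity cells. Your graph could make damaged cells look excellent, even exceeding 100%.

That isn't established for every model, so check whether tetramer divided by IFN-γ drops below one in tumors while remaining near one in blood. For function, compare responders' IFN-γ intensity against spleen. Next time, add CD107a and tenfold peptide dilutions, normalized to each sample's highest dose.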